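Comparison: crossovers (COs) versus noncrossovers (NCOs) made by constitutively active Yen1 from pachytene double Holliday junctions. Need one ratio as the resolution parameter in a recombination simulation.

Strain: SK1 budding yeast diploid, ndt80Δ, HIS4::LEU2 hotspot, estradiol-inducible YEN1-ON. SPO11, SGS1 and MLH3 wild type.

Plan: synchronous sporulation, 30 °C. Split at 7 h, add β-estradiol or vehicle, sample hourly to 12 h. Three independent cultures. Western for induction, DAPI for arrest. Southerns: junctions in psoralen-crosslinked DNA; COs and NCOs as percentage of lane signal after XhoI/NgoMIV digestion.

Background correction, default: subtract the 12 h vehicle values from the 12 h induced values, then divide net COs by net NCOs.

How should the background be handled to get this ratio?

The Southern registers accumulated recombinant molecules, regardless of which intermediate produced them or when. Subtraction therefore isolates the products of pachytene junctions only if all other sources contribute equally to both arms.

Products present at 7 h, including the abundant NCOs made without Ndt80, cancel because both arms come from one culture. Escape from arrest would activate other resolvases, but the resulting divisions would show by DAPI.

Products initiated after 7 h are harder to dismiss. Spo11 is intact, and ndt80Δ cells remain competent to make breaks. With vehicle, many of these become NCOs through Sgs1-dependent repair. With estradiol, Yen1-ON can cut their early branched intermediates, potentially turning would-be NCOs into COs. Subtraction would then remove NCOs that the induced arm never made, inflating the ratio.

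The number of breaks may also differ. Synapsis suppresses break formation, and cutting the junctions that anchor synapsis-promoting proteins risks lifting that suppression. Extra breaks would yield products only in the induced arm, and extra NCOs could lower the ratio. These biases cannot be assumed to cancel. Subtracting the 7 h values would still count the new products, while hourly junction measurements show only the balance of formation and removal.

The background must therefore be limited experimentally. Deleting SPO11 would eliminate the junctions of interest, so the shutoff has to be conditional, for example through a degron on its essential partner Rec104.

The plan is to let junctions accumulate, shut off break formation before splitting, and add estradiol or vehicle once Southerns show that breaks have cleared and NCOs have levelled off while junctions persist. The simulation parameter is then (induced COs − vehicle COs)/(induced NCOs − vehicle NCOs) five hours after induction, calculated per culture and averaged over the three.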